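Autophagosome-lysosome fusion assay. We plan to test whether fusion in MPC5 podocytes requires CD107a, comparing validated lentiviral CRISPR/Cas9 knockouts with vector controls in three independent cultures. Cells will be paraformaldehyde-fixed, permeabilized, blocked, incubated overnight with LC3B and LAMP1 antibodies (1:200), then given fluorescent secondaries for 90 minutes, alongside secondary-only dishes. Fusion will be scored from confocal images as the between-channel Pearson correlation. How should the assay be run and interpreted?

I first need to check what each channel reports. LC3B marks autophagosomes and LAMP1 marks lysosomes, but CD107a is another name for LAMP1. The knockout therefore removes the antigen used to find the lysosomes.

Could enough remain to score? With a half-life of roughly one or two days, two weeks of selection and expansion would leave under 1% of the original protein, even before dilution by division. That channel would be essentially background. As rough illustrations, controls might give a Pearson correlation of 0.3 to 0.6 and knockouts about zero, whether fusion is normal or abolished. Secondary-only dishes cannot correct that.

I would therefore replace LAMP1 as the scoring marker and keep it only to confirm the knockout. I would use LAMP2, checking for compensatory changes, or dextran chased into lysosomes, and score the fraction of LC3B puncta that carry the marker. Because LC3B is degraded after fusion, I would include lysosomal protease inhibitors, then confirm with mCherry-GFP-LC3 and LC3-II flux with and without bafilomycin. Reduced delivery to independently marked lysosomes, reversed by restoring LAMP1, would support a requirement, although LAMP2 redundancy makes largely preserved fusion likelier. The assay as planned cannot answer the question.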